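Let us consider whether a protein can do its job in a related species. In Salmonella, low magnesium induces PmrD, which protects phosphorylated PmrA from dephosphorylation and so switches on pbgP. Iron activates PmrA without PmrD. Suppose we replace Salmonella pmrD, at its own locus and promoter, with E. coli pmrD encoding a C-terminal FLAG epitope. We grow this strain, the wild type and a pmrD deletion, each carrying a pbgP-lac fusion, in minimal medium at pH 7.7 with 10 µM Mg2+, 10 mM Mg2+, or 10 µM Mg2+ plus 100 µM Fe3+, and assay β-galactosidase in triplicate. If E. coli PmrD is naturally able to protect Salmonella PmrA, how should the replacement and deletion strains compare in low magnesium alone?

We expect the replacement strain to make much more β-galactosidase than the deletion strain in low magnesium alone, approaching the wild-type level if the E. coli protein protects PmrA about as well as the native one.

Because we have kept the Salmonella locus and promoter, low magnesium should induce E. coli PmrD in the usual way. The protein will then shield phosphorylated PmrA, allowing it to accumulate and activate pbgP. In the deletion strain, PmrA is unprotected and has no iron signal, so the fusion stays near background.

We might wonder whether FLAG changes the behaviour of so small a protein. However, it adds only eight residues at one end, and such tags are usually tolerated. To erase the predicted difference it would have to inactivate PmrD almost completely, and it is very unlikely to create a specific protective activity that the protein lacked. A modest effect on activity or stability would still leave the replacement well above the deletion.

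The other conditions complete the picture. At 10 mM Mg2+, all three strains should be low. With low magnesium plus iron, all three should be high, confirming that PmrA and the reporter work even without PmrD. Restored expression in low magnesium alone would thus tell us that E. coli PmrD can do the job in Salmonella.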